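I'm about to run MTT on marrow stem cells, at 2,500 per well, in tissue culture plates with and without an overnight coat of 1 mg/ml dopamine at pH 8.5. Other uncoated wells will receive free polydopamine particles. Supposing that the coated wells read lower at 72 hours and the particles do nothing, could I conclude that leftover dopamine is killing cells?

No. You would have one late total from cells living on an altered surface. Such a number cannot separate death from slower multiplication, and a material can act differently underfoot than in suspension.

Your particle wells therefore wouldn't clear the coating itself, and you could waste weeks improving the rinses.

Polydopamine films can boost early attachment yet slow division through contact, even when free polydopamine is harmless. The signal then starts high and slips below the control over 24–72 hours. The cause is unknown and other groups' results vary, so test it yourself.

Add readings at 6, 24 and 48 hours, with cell-free coated wells to check for dye artifacts. Measure DNA and EdU incorporation alongside. An early lead, followed by fewer cells with unchanged signal per cell and less EdU labelling, would support slower division.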